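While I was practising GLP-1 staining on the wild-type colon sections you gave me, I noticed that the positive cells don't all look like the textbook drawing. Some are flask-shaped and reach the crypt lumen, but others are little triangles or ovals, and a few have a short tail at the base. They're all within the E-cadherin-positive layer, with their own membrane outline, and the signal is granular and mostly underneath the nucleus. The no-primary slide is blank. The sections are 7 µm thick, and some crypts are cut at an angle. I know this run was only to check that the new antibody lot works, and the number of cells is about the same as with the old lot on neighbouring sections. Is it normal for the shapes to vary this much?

Yes, that's completely normal. You're looking at 7 µm slices through cells that are considerably taller than that, so the shape depends on where the blade passed. A cell cut along its length gives the textbook flask reaching the lumen, an oblique cut gives a triangle, and a cut across the body gives an oval. You'll tend to find the best flasks in crypts that are open along their whole length.

The short tails fit with basal processes, sometimes called neuropods, which are a well-described feature of L cells, particularly in the ileum and colon. They often run out of the section, so you only catch a stretch of them in some cells.

Everything else you describe is what good GLP-1 staining looks like. The cells sit within the epithelium, and the signal is granular and basal because that's where the hormone is stored for release. With a blank no-primary slide and similar counts to the old lot on neighbouring sections, the new lot has passed its check and you can use it at the same dilution.

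Note down the lot number and save a few images with their exposure settings for the next comparison. When you come to count, include the triangles and ovals, using a consistent rule such as granular signal in a cell with a visible nucleus.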